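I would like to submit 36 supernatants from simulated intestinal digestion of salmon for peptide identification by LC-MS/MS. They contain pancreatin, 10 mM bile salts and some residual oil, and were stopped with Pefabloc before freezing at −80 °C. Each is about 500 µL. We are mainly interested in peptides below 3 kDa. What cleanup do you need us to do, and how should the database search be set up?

I'd use 10 kDa ultrafiltration followed by mixed-mode cation exchange, then search with no enzyme specificity. Bile salts are the main problem, because they suppress ionisation and C18 alone retains them with the peptides. Try this on two samples first:

1. Thaw on ice and take 100 to 200 µL, keeping the rest frozen. Work cold, since Pefabloc does not inhibit every pancreatic peptidase.
2. Spin at about 15,000 g for 10 minutes at 4 °C and collect the liquid beneath the oil.
3. Pass it through a prerinsed 10 kDa filter to remove enzymes. A 3 kDa membrane loses too many of the peptides you want.
4. Acidify to 1% formic acid and spin out any precipitate. Taurine-conjugated bile salts will stay dissolved.
5. Load onto a conditioned cartridge such as Oasis MCX. Wash with 0.1% formic acid, then methanol to remove bile salts and lipid. Elute with 5% ammonium hydroxide in 50 to 80% methanol and dry promptly.
6. Submit about 10 to 20 µg of dried peptide in low-binding tubes.

If the trial shows residual oil or bile acids, add two ethyl acetate extractions after acidifying, accepting some loss of hydrophobic peptides. Include a digestion blank without salmon and a pooled sample for quality control, and tell us the species and bile source.

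Search the UniProt proteome for your species (Salmo salar for Atlantic salmon), plus pig digestive enzymes and common contaminants. Start with lengths of 5 to 30 residues, tolerances of 10 ppm for precursors and 0.02 Da for fragments on high-resolution data, and a 1% peptide-level false discovery rate. Set no fixed cysteine modification, as nothing was alkylated. Allow methionine oxidation and deamidation, then check separately for collagen hydroxyproline and Pefabloc adducts (+183.035 Da).

Ask for singly charged precursors to be included during acquisition. If peptides of two to four residues matter, reserve some filtrate for HILIC analysis, because this workflow will largely miss them.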